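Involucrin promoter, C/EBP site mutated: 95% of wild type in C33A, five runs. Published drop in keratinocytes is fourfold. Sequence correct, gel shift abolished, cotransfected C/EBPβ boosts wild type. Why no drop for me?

My best bet is the cell line. Activating C/EBPβ sites can contribute almost nothing in C33A, possibly because it has little or no BRM and BRG1, the SWI/SNF ATPases that help C/EBPβ activate transcription. This applies to some HPV enhancers but may not hold everywhere, so check it for involucrin. C33A is also poorly differentiated and may have too little active C/EBP. Your gel shift shows that the mutation prevents binding, and the cotransfection shows that the promoter can respond, but neither shows that the site is being used in ordinary C33A cells.

Test the same plasmids in primary keratinocytes under the paper's conditions, including any differentiation stimulus. A drop there would show that the site's function depends on cell type. A usual starting point is to transfect in low-calcium medium, then compare that with 1.2 mM calcium for 48 hours, confirming that endogenous involucrin rises. HaCaT is an easier fallback, although it differentiates less faithfully.

To investigate C33A itself, run wild type, mutant and promoterless vector with and without C/EBPβ. Try 0, 5, 15 and 50 ng of expression plasmid with 250 ng reporter per well of a 24-well plate, keeping total DNA constant. Check raw Renilla too, since C/EBP can affect the control promoter.

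1. If wild type rises and the mutant barely does, the site works with excess factor, but endogenous C/EBP or its coactivators may be limiting. Blot nuclear extracts for C/EBPα, C/EBPβ, BRM and BRG1 beside keratinocytes. Use a C-terminal C/EBPβ antibody so that you also see the inhibitory LIP isoform. Implicating SWI/SNF would require restoring BRM or BRG1 and seeing the drop appear.

2. If both rise equally, even at low doses, C/EBPβ is acting through other promoter sites, the backbone or an indirect route. See whether the empty vector responds, and compare your fragment boundaries and mutation with the published ones.

3. If unstimulated wild type is barely above promoterless vector, you have also been comparing two nearly silent constructs, leaving no room for a fourfold drop. You need cells in which the promoter is active.

Five consistent runs are enough, so I wouldn't repeat the basal C33A comparison on its own.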